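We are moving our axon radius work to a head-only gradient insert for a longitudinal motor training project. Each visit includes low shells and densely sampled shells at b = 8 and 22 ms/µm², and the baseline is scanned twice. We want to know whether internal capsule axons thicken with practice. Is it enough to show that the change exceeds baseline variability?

No, because glial changes could also clear that threshold. At every visit, extract each high shell's spherical mean (SM) and spherical variance (SV), the normalized harmonic norms of orders zero and two. Fit cylinder decay separately to √b·SM and b^(3/2)·SV/(2bD∥ − 3), where D∥ is parallel diffusivity, using coherent, high-SNR segments. One axonal compartment predicts equal radii, so a gap surviving noise and diffusivity checks suggests additional signal. Even a joint increase cannot prove thickening: SV discards somas, but glial processes push both radii up, usually SM faster.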